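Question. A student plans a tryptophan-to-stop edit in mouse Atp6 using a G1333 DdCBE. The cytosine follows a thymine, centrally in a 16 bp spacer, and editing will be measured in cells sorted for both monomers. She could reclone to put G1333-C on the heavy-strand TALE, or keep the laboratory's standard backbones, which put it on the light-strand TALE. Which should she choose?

Model answer. Uneven transfection is little concern, because sorting selects cells with both monomers. The real issue is an inherited placement of unequal enzyme fragments. Placement can favour one side of a substrate, probably by determining how the reconstituted enzyme sits against it. A habitual layout therefore edits poorly when it puts G1333-C on the TALE recognising the target's own strand.

That doesn't happen here. The light strand carries the coding sequence of Atp6, and a tryptophan stop requires a noncoding-strand edit, so the cytosine is on the heavy strand. The standard backbones already place G1333-C opposite it. She should keep them, with G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE.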